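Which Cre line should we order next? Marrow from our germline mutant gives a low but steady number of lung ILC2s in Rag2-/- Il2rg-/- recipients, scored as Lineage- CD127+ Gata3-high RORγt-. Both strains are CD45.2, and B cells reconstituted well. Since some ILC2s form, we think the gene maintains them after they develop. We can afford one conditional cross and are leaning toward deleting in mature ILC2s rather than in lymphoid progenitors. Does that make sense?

Hold the order until you know that mutant ILC2s really form. The recipient strain can carry a few immature lung cells that satisfy your gate, and your CD45 stain cannot tell them from the graft. A total developmental block could therefore look like your data, and a late-acting Cre would miss it. The B cells confirm only that the marrow engrafted.

Evidence for these host cells comes from descriptive lung cytometry in unirradiated mice, and some groups see none, so look in your own animals:

1. Prepare mutant recipients, wild-type recipients and hosts given no cells, all conditioned alike. Irradiation may not clear the background.
2. Stain them together, extending your gate to demand ST2 and CD25, both absent from the residual cells.
3. Confirm that the no-cell group has virtually no double positives and the wild-type group has an obvious population.
4. Compare cells per lung as well as percentages.

Mutant double positives well above background show that development is possible, making maintenance worth testing. If you find only marker-negative cells, they may be host cells, arrested donor cells or donor cells with altered markers. Genotype sorted cells or repeat with labeled donors before choosing.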